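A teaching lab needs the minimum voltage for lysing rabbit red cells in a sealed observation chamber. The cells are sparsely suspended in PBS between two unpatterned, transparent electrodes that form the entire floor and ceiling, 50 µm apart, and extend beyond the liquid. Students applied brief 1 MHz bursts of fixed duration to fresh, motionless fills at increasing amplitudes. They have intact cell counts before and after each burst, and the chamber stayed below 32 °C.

Begin with what produces a count. A cell ruptures when its local field exceeds some critical value, E_c, for the chosen frequency and exposure. Survival therefore depends on both voltage and position.

Position can change because the dielectrophoretic force is proportional to the gradient of the squared field. In saline near 1 MHz, it points towards weaker field. Over coplanar fingers, this shelters resting cells at electrode centres, and the threshold must be found under flow by comparing outlet with inlet at each speed.

Here, however, the electrodes are continuous facing plates. For separation d, the applied field is E = V/d throughout the liquid. Its gradient is zero, so there is no weak region to shelter in. The motionless counts can be used directly.

For each amplitude, calculate the lysed fraction as f = 1 − N_after/N_before. Take the lowest voltage at which replicate fills give f = 1. Then E_c is approximately V_min/d, with each volt contributing 2 × 10^4 V/m. The temperature excludes thermal rupture. Report that voltage with the gap, frequency, burst duration and amplitude convention.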